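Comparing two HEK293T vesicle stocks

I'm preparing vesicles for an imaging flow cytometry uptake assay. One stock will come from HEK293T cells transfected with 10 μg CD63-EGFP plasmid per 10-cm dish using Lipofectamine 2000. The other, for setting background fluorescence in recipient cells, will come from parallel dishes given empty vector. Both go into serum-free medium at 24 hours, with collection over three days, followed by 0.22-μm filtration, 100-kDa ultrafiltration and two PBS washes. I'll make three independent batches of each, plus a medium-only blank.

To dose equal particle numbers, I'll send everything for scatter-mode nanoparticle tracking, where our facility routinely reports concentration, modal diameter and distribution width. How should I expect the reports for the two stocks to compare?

Scatter-mode tracking counts anything that scatters enough light and sizes it by diffusion. It doesn't register EGFP, so a completely unlabelled stock could give the same report as a well-labelled one.

Could CD63-EGFP change the vesicles themselves? The tag is only a few nanometres across, and a convincing shift in these broad distributions would take roughly 20 nm or more. Overexpression can alter vesicle release somewhat, but it affects only part of a mixed population, whose smallest members are largely undetected. A modest yield difference is more plausible than a clear size difference.

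Residual Lipofectamine-DNA complexes also scatter, and some could pass the filter and be retained at 100 kDa. The medium change removes much of this material, and, provided the empty-vector dishes get the same DNA and lipid doses, the remainder should contribute similarly to both stocks. It could inflate both counts, but is unlikely to separate them. Your medium-only blank won't reveal it, so describe the dose as particles.

I would expect similar reports: modes of roughly 100 to 150 nm, broad overlapping distributions with a tail towards larger sizes, and concentrations of the same order, probably within about twofold and well above the blank. Dose each batch by its measured concentration as planned. The similarity won't tell you whether labelling worked, which needs a fluorescence measurement of the stocks.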